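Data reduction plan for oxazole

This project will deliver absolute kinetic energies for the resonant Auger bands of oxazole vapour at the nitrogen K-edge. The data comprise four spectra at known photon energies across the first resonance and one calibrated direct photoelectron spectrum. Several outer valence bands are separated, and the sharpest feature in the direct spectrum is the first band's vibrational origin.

Simply labelling the first resonant peak as the origin could put kinetic energies too high by a tenth of an eV or more, because core-excited nuclear motion can shift intensity into higher vibrational levels. We will therefore overlay each isolated one-hole band on its direct counterpart, at matched resolution and all four energies, and use the band whose shape changes least, even if it is broader. Its prominent peak supplies BE_ref in the direct spectrum and KE_ref in each resonant one. We will add Δ = (hν − BE_ref) − KE_ref to each axis.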